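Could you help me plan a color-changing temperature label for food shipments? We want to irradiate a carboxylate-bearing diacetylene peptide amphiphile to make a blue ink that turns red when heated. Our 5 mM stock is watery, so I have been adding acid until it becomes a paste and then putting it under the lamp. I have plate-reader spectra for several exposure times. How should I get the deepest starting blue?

Try irradiating the watery stock at pH 7 before you work further on exposure. Making a paste removes charge from the peptide, and this can lower the polymer yield. The likely cause is that diacetylenes join only when precisely positioned, and a thicker material can have worse positioning. Fibers can form and react in something you can easily pipette.

Prepare fresh 5 mM samples without added salt at pH 5, 7 and 9, plus your usual paste. Keep well volumes and lamp distance equal, and read them at intervals from 30 seconds to one hour. Subtract each unirradiated spectrum to limit the effect of cloudiness. Use the area between 400 and 700 nm to compare polymer formation, and A640/A530 to compare blueness. Neither reports absolute conversion. Then test smaller pH steps where both are high, since a neutral optimum is not established for peptides generally.

If printing requires a paste, try thickening after irradiation, then confirm that the blue color and heat response survive. Rescreen if you change the peptide, salts or lamp.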